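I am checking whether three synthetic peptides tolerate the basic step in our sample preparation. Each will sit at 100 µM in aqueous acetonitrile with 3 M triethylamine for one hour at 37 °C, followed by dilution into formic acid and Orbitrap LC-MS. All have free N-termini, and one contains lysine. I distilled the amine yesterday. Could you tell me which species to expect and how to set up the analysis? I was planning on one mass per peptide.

Plan on two species per peptide: the original and one heavier by 26.016 Da. Triethylamine itself cannot form a Schiff base, but it can carry acetaldehyde, which can. Distillation does not reliably prevent this, and following a single mass could hide the altered material. The equivalent shifts are 12.000 Da with trimethylamine and 40.031 Da with tripropylamine.

1. Gauge the risk by multiplying amine concentration by aldehyde fraction. Your fraction is unknown, but borrowing the rough tripropylamine estimate of 0.05–0.07% gives 1.5–2.1 mM aldehyde, well above your peptide concentration. This says nothing definite about conversion.

2. Extract both species. The adduct lies 26.016 higher in m/z for singly charged ions and 13.008 higher for doubly charged ions. Set it as a variable N-terminal modification.

3. Verify by accurate mass that the gain is two carbons and two hydrogens. On fragmentation, expect heavier b ions and normal y ions. Inspect the lysine peptide carefully, since its side chain could also react, though the N-terminus is more likely.

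4. Above all, prepare a protected batch of base. Bring your 3 M solution to 0.21–0.27 M n-propylamine, or 7–9 mol%, and allow 20 minutes at room temperature before the peptide goes in. The primary amine consumes the aldehyde. It would also consume amine-reactive labels, so consider a different base if labeling follows.

5. Run each peptide with no amine, ordinary amine and protected amine. You should see the adduct only with ordinary amine. A fourth vial containing peptide and authentic acetaldehyde shows that you can detect it.

6. If you want direct evidence from the reagent, request headspace GC-MS. A clean proton NMR spectrum cannot exclude traces, and Schiff's test gives only a pH-dependent, qualitative answer.

Formic acid may reverse some of the adduct, but it can survive acidic LC-MS. Little is known about how yields vary among peptides, so keep workup times equal and measure all three.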